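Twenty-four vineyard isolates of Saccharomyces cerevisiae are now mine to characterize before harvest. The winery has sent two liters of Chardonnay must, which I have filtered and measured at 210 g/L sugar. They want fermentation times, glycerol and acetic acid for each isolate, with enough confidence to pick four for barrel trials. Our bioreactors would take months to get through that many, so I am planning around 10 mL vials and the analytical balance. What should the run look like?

I should put 5 mL in each vial and keep the racks off the shaker. Agitation at this scale makes replicates less alike, probably through oxygen uptake. At 5 mL it also raises glycerol and generally trims acetic acid. At 3 mL it sends acetic acid and acetaldehyde well outside the wine range. Agreement with a shaken bioreactor's mean CO2 curve would not rule out either distortion.

Each vial gets 2 × 10⁶ viable cells/mL, a tight cap and a 26G vent, and sits at 24 °C. I'll weigh morning and evening, convert losses to g/L and apply loess smoothing (span 0.45). Expected CO2 is 0.482 × 210, about 101 g/L. I'll record times to 35%, 50% and 80% of that, subtracting the time to 2 g/L. Sugar must be under 1.5 g/L before I compare products.

Experience elsewhere is mixed, so I'll check beforehand with four isolates, six replicates apiece, static versus shaken. Lower within-isolate coefficients of variation (100 × SD / mean) for kinetics and metabolites will decide it.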